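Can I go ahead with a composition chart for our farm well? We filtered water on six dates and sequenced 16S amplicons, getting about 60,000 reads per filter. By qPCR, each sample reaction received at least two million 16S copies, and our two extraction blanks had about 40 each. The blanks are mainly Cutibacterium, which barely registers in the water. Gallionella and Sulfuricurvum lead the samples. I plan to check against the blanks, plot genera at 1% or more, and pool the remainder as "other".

Best answer: Two million copies per reaction is the figure that settles this, and your plan is fine.

A couple of blanks can mislead when samples contain very little template. Many reagent contaminants occur at about one copy per PCR or fewer, so they enter some tubes and miss others. In a nearly empty sample, such a molecule can yield a visible share of reads without ever showing in a blank. That is when people need to judge taxa against a dominant contaminant in the same sample, or demand agreement between replicate PCRs.

In your water, a genus at 1% corresponds to roughly 20,000 starting copies or more. The whole measured background is about 40 copies, some five hundred times less. Read shares are only approximate guides to copy numbers, but that margin leaves ample room. Proceed in the usual way:

1. Run your normal quality filtering, denoising and chimera removal, and discard tiny clusters.
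2. Assign taxonomy and remove chloroplast and mitochondrial reads.
3. Compare the samples with the blanks, and flag the trace of Cutibacterium as probable background. If a blank holds a few reads of a major well genus, consider spillover from the samples before deleting that genus.
4. Sum the counts by genus and divide by each sample's retained total.
5. Draw one stacked bar per date, showing genera at 1% or more and pooling the rest.
6. Give the qPCR loads, blank results and display threshold in the caption, and label the axis as percentage of 16S reads.

The chart describes what was on the filters. Extraction blanks cannot tell you whether the tap or bottles contributed anything during collection, so describe how you sampled. As for reagent background, these data need no further amplification or filtering before you plot them.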